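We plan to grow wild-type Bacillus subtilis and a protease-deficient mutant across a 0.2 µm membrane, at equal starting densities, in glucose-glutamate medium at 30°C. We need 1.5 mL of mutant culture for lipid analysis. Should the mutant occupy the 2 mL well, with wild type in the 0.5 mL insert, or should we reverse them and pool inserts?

Cross-contamination is unlikely, since those pores retain the cells. More interesting is that your first layout leaves a minority secreting enzyme for everyone. When food depends on that enzyme, growth can fail, probably because non-producers consume what producers need to multiply. On protein, your 80% mutant share could stall both strains, even across a membrane. Findings elsewhere are mixed, so anyone using protein should check by growing several ratios and substrate concentrations to plateau.

Your nitrogen, however, comes as glutamate, which both strains take up directly. Neither depends on digestion, so that route to collapse is closed. Put the mutant in the 2 mL well, allow about three days, and draw your 1.5 mL from there.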